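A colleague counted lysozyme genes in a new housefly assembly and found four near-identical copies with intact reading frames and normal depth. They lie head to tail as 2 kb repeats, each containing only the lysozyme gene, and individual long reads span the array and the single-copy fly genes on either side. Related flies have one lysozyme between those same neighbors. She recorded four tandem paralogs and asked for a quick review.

Near-identical genes can inflate a host family when each rides within a separate copy of a large integrated DNA virus. In that case, the repeated sequence extends far beyond the gene and includes viral genes. Here the repeated unit is already known. It is 2 kb long, contains only lysozyme, and sits between ordinary host neighbors. The spanning reads also place all four copies on one haplotype. No viral reconstruction is needed. Keep the count of four tandem paralogs and continue with the usual duplication analysis.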